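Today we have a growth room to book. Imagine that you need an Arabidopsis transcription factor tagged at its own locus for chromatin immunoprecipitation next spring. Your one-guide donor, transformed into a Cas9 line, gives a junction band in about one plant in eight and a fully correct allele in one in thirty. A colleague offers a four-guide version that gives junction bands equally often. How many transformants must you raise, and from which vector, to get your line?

The usual calculation takes the junction rate, treats the vectors as equivalent and picks four guides for safety. Its flaw is that your booking depends on the precise rate, and for the four-guide vector nobody has measured that.

A junction band tells you that one end looks right. The other end may be wrong, and such imperfect events can make up most of the positives. Precise events can therefore dwindle with hardly any change in your gels. That is the risk of adding cassettes to a guide that already works well. Whether you repeat it or add different guides, you may gain no cutting and lose severalfold in precise yield. Perhaps Cas9 is saturated, or the complexes hinder repair. We don't know.

So work in this order. First, rank guides individually in your own Cas9 line, scoring indels in about twenty transformants apiece. Second, take one cassette of the winner. Third, measure p, the fraction of transformants in which primers outside both arms recover the correct full-length allele. Fourth, if p is a few percent, keep that construct. Fifth, raise about 3/p plants for a 95% chance of at least one success.

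For us, that means the one-guide vector and ninety plants. The junction rate would have told you twenty-four, leaving little better than even odds. Now suppose the four-guide vector lowered p fivefold. Those twenty-four plants would fail you about 85% of the time, and there goes your spring experiment.

What if p had been a fraction of a percent? Then try the runner-up guide alone, or three or four cassettes, always beside the original. See whether indels rise, and compare precise counts by Fisher's exact test.

This is a working rule from very few loci, and not every laboratory sees the same pattern. Verify it with a pilot at your gene before you commit the room.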